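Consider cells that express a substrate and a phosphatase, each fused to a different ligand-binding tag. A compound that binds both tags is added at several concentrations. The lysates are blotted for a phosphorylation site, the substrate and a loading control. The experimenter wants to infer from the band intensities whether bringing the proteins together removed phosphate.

Validate each target's tag system by following abundance and phosphorylation separately. With abundance A, phosphorylated fraction f and loading L, phospho-signal P is proportional to AfL, and total signal T to AL. Thus P/L confounds A with f, whereas T/L tracks A and P/T tracks f. Chloroalkane HaloTag-dTAG bridges can lower A alone, making TFEB-Halo fade without shifting. Require a fall in P/T that needs both compound and active enzyme. If only T/L falls, change tags, since the same phosphatase, PPP2CA, rapidly dephosphorylates TFEB through a non-covalent bromoTAG-dTAG bridge.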